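A player keeps pressing the left button after the rewards have moved to the right. An analysis that counts lower-valued choices as exploration calls her curious, although habit produces the very same presses. Whenever two processes leave the same mark, tallying that mark overrates whoever has more of the unintended one.

**Exercise**

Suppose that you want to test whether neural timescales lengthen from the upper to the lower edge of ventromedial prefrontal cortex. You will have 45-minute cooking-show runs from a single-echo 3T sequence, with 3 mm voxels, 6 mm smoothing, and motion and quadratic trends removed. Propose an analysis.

**Solution**

The axis of interest is also an axis of measurement quality, so anything that poor measurement adds to the score will form a gradient. Lingering autocorrelation is our button press, neural persistence our exploration, and noise our habit. Toward the sinuses, temporal signal-to-noise ratio (tSNR) falls, and decay can lengthen, probably because the noise there drifts slowly. The predicted gradient could appear without any neural difference. Since laboratories disagree about this association, the analysis must test for it.

Compute autocorrelations to about 100 seconds, fit an exponential with an offset, and record the crossing of 0.1, flagging fits that never cross. Plot these times against tSNR, the mean before denoising divided by the temporal standard deviation. Regress out tSNR and look for the gradient in the residuals. Report it as going beyond signal quality only if it recurs in an independent acquisition, adjusted separately.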